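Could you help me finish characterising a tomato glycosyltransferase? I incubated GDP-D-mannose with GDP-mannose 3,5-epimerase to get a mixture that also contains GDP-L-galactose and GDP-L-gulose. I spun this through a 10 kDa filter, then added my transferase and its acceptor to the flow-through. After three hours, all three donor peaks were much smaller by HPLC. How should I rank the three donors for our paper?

A donor peak falls whether that donor is consumed or converted into another that is consumed. Enough epimerase can survive filtration for a transferase with one donor to drain all three, so hold off on ranking them.

1. Spike some flow-through with fresh GDP-D-mannose, omit the transferase and follow it for three hours. If the other isomers grow, epimerase remains. The spike is essential because a mixture at equilibrium looks steady either way.
2. Remove any remaining activity by another method, such as affinity capture. Repeat the spike test and confirm that the sugars survived.
3. Rerun the assay, sampling from the first minutes, and identify the transferred sugars. Three real donors should give three products, though these may comigrate.
4. Offer GDP-D-mannose that has never met epimerase, then the other donors purified, if possible.
5. Match donor loss to glycoside formation against a control without transferase, since degradation also releases GDP.

Credit a donor only when interconversion cannot explain its conversion. If you find product but cannot exclude interconversion, report that at least one donor is accepted.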